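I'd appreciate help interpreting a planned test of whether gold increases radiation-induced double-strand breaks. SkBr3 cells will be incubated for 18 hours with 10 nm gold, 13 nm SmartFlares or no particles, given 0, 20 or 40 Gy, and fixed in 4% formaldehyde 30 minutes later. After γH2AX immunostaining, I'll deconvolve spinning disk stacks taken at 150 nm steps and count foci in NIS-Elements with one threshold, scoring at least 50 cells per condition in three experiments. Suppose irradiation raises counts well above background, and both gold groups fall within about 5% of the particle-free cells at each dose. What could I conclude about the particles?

I first need to ask what a focus count measures. The software counts separable bright objects, which track double-strand breaks only while the breaks are sparse. At roughly 30 to 40 breaks per gray, I expect about 600 to 800 per nucleus at 20 Gy and 1,200 to 1,600 at 40 Gy, possibly more in aneuploid SkBr3 cells. Thirty minutes is near the peak of γH2AX, so most will be marked.

Could I separate that many? Each focus is roughly half a micrometre across, and axial blur stretches it towards a micrometre. In a nucleus of roughly 500 to 1,000 cubic micrometres, neighbouring foci would be about half a micrometre apart, so many would merge. Deconvolution and 150 nm steps cannot separate chromatin domains that physically overlap. Each break also phosphorylates H2AX over megabases, so at these doses much of the genome is involved and staining approaches a pan-nuclear pattern. With one threshold, extra damage could enlarge or join objects and leave the count unchanged or even lower.

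If gold did nothing, I would see high, similar counts in all irradiated groups. If it added 20 or 30% more breaks, I would probably see the same. A rise above background shows only that the stain detects irradiation. The useful internal check is whether particle-free counts nearly double from 20 to 40 Gy, and I expect them to fall far short.

I therefore could not conclude that the particles fail to increase breaks, because agreement within 5% is what a saturated count would give either way. I would repeat at about 0.5, 1 and 2 Gy, confirm that counts rise linearly, verify particle uptake and compare the slopes. If 20 and 40 Gy are essential, I would measure breakage physically, by pulsed-field electrophoresis or a neutral comet assay.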